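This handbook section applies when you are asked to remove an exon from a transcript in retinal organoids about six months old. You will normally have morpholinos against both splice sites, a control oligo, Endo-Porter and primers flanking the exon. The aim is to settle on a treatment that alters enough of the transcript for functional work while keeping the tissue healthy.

1. Reserve at least four weeks. Skipping can keep increasing throughout that period, so a 48-hour test may reject a useful oligo.
2. Rank the oligos in a brief titration, then choose the concentration by lactate dehydrogenase release. Begin around 10 µM, because damage increases from roughly 25 µM.
3. Treat one group once and another weekly, recording medium changes because they affect exposure. Plan on about a third skipped and over half skipped, respectively, after a month.
4. Each week, compute 100 × skipped / (skipped + full-length). Match controls for age and dosing, since inclusion shifts during development.
5. Answer weak skipping with longer culture or extra doses first. Higher concentrations buy speed at the cost of viability.
6. Verify by quantitative PCR and score phenotypes late. Check total RNA and protein, and include an all-isoform knockdown, because protein loss alone could explain a phenotype.

These expectations rest on little evidence, so check them against your own curve, especially if the skipped transcript undergoes nonsense-mediated decay.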